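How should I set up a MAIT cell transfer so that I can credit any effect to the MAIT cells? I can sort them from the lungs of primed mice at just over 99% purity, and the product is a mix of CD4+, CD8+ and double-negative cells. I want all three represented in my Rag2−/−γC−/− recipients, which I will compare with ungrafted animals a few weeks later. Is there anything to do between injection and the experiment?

The usual approach is to trust the sort purity and wait. However, stray conventional T cells multiply in an empty host and can make up roughly a tenth of the graft within two weeks, enough to confound your result.

Remove them with a brief, early course of anti-CD4 plus anti-CD8. You might expect this to leave only double-negative MAIT cells, but the population that eventually grows out has much the same frequency and subset split. Carrying an antibody's target does not necessarily mean lasting loss from an expanding population.

1. Harvest donor lungs seven days after bacterial priming, since naive mice yield few MAIT cells.
2. Sort live CD45+ CD3+ MR1–5-OP-RU tetramer+ cells and record their subset split.
3. Inject 10^5 cells intravenously per host.
4. Give 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on day 2, repeat on day 5 or 6, and stop.
5. Dose some ungrafted hosts too, to control for antibody effects on your readout.
6. Begin the experiment at least two weeks after transfer, and analyse all three subsets.

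Pilot this alongside untreated recipients. Tetramer-negative T cells should become undetectable with treatment. Compare MAIT subsets against both the input and the untreated group, and if a coreceptor stain is missing, exclude masking by residual antibody before concluding that cells died. Take absolute counts as well, because removing contaminants raises the MAIT percentage without adding a single cell.

The pilot matters because the evidence is limited to lung cells and leaves room for modest shifts or temporary depletion. Why the subsets persist is unknown. Revalidate if you raise the dose, keep dosing, sample earlier, change antibody clones or tissue, or use hosts with their own lymphocytes.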